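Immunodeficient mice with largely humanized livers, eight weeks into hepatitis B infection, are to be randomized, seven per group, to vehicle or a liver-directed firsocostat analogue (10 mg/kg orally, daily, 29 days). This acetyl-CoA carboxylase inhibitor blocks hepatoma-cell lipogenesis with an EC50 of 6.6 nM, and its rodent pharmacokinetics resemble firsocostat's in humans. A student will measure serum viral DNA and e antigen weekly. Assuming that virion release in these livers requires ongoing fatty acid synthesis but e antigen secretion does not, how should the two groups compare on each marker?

Serum viral DNA should fall in the treated group relative to vehicle, while e antigen should remain similar in the two groups.

Acetyl-CoA carboxylase supplies the malonyl-CoA needed for fatty acid synthesis. On the stated assumption, inhibiting it reduces virion release. Circulating virions are cleared quickly compared with the weekly sampling interval, so the groups should separate in the early weeks and stay apart during dosing. The size of the fall cannot be calculated from the lipogenesis EC50.

The prediction does require enough drug to reach the human hepatocytes. Here the compound has nanomolar potency, is directed to the liver, and behaves like a drug given once daily to people. Substantial inhibition at 10 mg/kg daily is therefore a reasonable expectation, and any recovery between doses would reduce the effect without reversing it.

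E antigen is translated from precore RNA, transcribed from nuclear cccDNA, and secreted independently of virions. Blocking release does not remove that template. Fewer virions could mean fewer newly infected cells, but by eight weeks infection is generally at or near its plateau, and the established cccDNA pool should change little over 29 days. These mice also lack the adaptive immunity that would clear infected hepatocytes.

The student should therefore see diverging viral DNA curves alongside largely overlapping e antigen curves, consistent with reduced virion output from a persisting population of infected cells.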